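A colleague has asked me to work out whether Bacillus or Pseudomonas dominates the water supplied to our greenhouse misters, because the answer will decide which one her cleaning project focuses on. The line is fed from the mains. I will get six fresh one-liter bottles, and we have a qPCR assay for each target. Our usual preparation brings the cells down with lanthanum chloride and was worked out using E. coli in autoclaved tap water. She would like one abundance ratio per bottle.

A ratio is only as good as the capture of each organism, and I know neither. Success in autoclaved water does not show that lanthanum will concentrate anything from the mains. Both targets could stay suspended and fall below detection. Adding bicarbonate first greatly improves capture, probably through alkalinity, while tuning pH between 7 and 9 does not. Even then, one species may be almost fully collected while another loses half or more, which could reverse her ranking.

First, I will spike representatives of both targets into unautoclaved mister water, keeping unspiked bottles for background. I want replicates with 0, 10 and 20 mM added sodium bicarbonate, because the recipe has had little testing across water supplies.

Second, once the bicarbonate has dissolved, each liter gets 2 mL of 100 mM lanthanum chloride, for 0.2 mM. I will stir for 20 minutes and let it settle for an hour, then take off 900 mL, reserve a portion, and mix the remaining floc thoroughly.

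Third, I will assay both phases for each target. Percent capture is 100 × C_floc × V_floc / (C_floc × V_floc + C_supernatant × V_supernatant), where C is DNA concentration and V is volume. I hope for more than 60%, whereas roughly 10% would mean no enrichment. If either phase is negative, I cannot calculate it and will respike at 10⁶ to 10⁷ CFU per liter.

Fourth, I will compare the copies recovered with a directly extracted spike, giving each organism its own overall recovery. The E. coli figure is of no use here. Poor capture of either would send me to membrane filtration.

Finally, if the pilot supports it, I will process her bottles with 20 mM bicarbonate (1.68 g per liter) before the lanthanum. I will divide each count by its own recovery, allow for gene copies per genome, and only then take the ratio.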